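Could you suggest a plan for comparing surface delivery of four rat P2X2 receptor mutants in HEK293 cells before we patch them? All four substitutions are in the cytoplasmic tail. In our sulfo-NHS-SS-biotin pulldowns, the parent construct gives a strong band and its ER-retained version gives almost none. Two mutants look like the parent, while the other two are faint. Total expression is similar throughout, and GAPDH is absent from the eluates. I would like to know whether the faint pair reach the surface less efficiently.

Carry on with biotinylation. It becomes misleading when a protein has no accessible extracellular amines, or when a mutation changes their accessibility, because protein at the surface then goes unlabeled. That would call for imaging against a plasma membrane marker. Your exact parent construct, however, labels far above its retained control, and your substitutions leave the extracellular lysines in place. Reduced surface abundance is the sensible reading of the faint bands.

1. Transfect the parent, retained control and four mutants side by side, repeating on separate days.
2. Label intact cells on ice, quench, lyse and capture on streptavidin beads.
3. Blot inputs and eluates within the linear detection range. Keep GAPDH as the leakage control and add Na/K-ATPase to follow recovery.
4. Divide eluate signal by input signal, correcting for the fractions loaded, and express each ratio relative to that day's parent.
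5. Compare means, treating differences within replicate variation as ties.

Then patch as planned. Tail mutations can also affect gating, so currents need not follow the surface ranking.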